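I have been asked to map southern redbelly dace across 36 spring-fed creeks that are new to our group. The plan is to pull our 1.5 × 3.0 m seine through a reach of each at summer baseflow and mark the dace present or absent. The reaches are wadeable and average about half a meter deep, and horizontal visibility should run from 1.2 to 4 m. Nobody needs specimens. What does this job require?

It requires a mask and snorkel. In streams like these, snorkeling typically detects open-water minnows two to three times as often as a small seine, so netting alone would leave more occupied creeks blank on my map. I shouldn't automatically hand the cloudier reaches to the net, because it also detects less there. Snorkeling may keep its lead down to about 1 m visibility, although the evidence is thin. I will snorkel wherever a horizontal Secchi reading exceeds 1 m and, since I don't know these creeks, also seine some reaches, especially the murkiest.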